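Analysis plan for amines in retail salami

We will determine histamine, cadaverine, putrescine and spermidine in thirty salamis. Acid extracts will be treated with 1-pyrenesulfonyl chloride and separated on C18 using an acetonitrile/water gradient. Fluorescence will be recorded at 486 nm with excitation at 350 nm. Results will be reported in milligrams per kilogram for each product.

The histamine response will be defined as the sum of all its confirmed peak areas, for calibrators and samples equally. Each linear amine yields one peak, whereas fully derivatised histamine may yield three distant, excimer-emitting peaks sharing the doubly labelled mass. Integrating just one would reduce sensitivity and bias results if the distribution changed.

Because this behaviour has not been widely verified, assignments will be made locally. Individual amines will be run in dilution series beside a reagent blank. Peaks anywhere in the gradient will qualify if they increase with concentration and show excimer emission. Where mass spectrometry is available, histamine assignments will be checked near m/z 640.

We anticipate two early histamine peaks and another immediately following cadaverine. Sample analysis will begin only when that late pair reaches a resolution of 1.5 or better, as merging would overstate cadaverine.

If slopes in spiked salami differ from those in pure standards, portions will be spiked before extraction and concentration taken as intercept divided by slope. Separate spikes will establish recovery.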